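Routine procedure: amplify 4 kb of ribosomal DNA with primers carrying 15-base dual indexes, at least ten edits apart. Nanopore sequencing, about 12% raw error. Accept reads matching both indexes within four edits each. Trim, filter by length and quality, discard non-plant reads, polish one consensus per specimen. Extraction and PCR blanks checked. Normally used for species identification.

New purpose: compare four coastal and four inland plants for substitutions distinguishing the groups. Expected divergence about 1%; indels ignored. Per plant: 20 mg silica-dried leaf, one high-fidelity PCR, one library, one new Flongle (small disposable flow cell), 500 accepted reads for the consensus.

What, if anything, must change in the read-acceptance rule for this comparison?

Four edits in a 15-base index sounds permissive, so let's see what it lets through. With indexes at least ten edits apart, a sequence within four of one is at least six from any other, so it cannot match two. At 12% error we expect about 1.8 errors per index, and if errors are roughly independent, about 95% of reads with both indexes present should pass.

Misassignment or chimeras between pooled specimens could matter more for close relatives than for species identification. But each plant has its own PCR, its own library and a new Flongle, so there are no pooled neighbours and no reads left from a previous run. The flow cell already identifies the plant. Stray DNA entering before PCR would acquire the correct indexes, so tighter matching could not remove it anyway, and the blanks address that risk.

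Could the rule favour one sequence variant? The indexes are added tags, outside the sequence being compared, so their read errors should be essentially unrelated to internal substitutions. As primer tails they might alter PCR yield, but every template in a plant's reaction gets the same pair, and they are trimmed before the consensus.

Then there is 12% error against 1% divergence, or about 40 sites in 4 kb. We are comparing consensuses of 500 reads, so random errors should largely vanish. Context-dependent errors can persist, but stricter index matching would not cure those, and PCR removes native methylation that might otherwise make basecalling differ between habitats. Ribosomal repeats can also vary within a plant, so the consensus represents the predominant amplified sequence whichever cutoff we use.

Tightening the rule would mostly discard usable reads. Nothing needs to change, so keep accepting reads that match both indexes within four edits each.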